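Does a sample leave the freezer able to do everything it could before? Stored spores of a microsporidian parasite may still infect their usual worm host but no longer a marginal one, which is then scored as resistant. They probably weaken, though freezing and ageing haven't been told apart. Material can thus seem well preserved while lacking the capacity under test.

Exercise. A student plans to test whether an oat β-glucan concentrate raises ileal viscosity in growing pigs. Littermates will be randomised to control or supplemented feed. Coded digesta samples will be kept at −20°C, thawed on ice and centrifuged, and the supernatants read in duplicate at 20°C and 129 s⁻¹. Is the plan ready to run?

Solution. Every reading comes after cold storage, so any property lost there will look as though it never existed. The digesta corresponds to the spore stock, and thickening to infection of the marginal host. Freezing probably aggregates β-glucan, which gentle thawing fails to redissolve. An effective concentrate could therefore be rejected.

The plan needs amending, because this cold handling can hide almost the whole effect. Spores must be prepared afresh, but stored digesta happens to respond to heat. Divide each supernatant, heat one part in a closed tube at 80°C for 10 minutes, mix, and cool to 20°C. Measure and report both parts. Controls also become more viscous, so heat them identically and use those values as the baseline. Describe the difference as recoverable thickening, since values in the animal require fresh samples.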